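Chemists use a splitting in the NMR spectrum to tell apart two isomers, threo and erythro. For neolignans in chloroform, it is large in threo and small in erythro. I read that in certain stilbene dimers in DMSO the two are nearly equal, probably because a bond rotates, so erythro passes for threo.

My other reading was on fossils. In lobsters, intact inner shell layers are taken to mark a carcass, since shell is resorbed before moulting. Thin-shelled prawns possibly resorb less, and their moults can pass for carcasses. Each test depends on a trait of its original subjects that nobody thinks to restate.

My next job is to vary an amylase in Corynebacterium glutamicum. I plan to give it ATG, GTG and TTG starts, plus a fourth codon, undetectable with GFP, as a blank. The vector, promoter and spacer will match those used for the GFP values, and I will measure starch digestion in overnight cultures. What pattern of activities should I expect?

I am tempted to copy down the GFP values, but that too would export a calibration, and make the new subject resemble the old by assumption. GFP corresponds to the neolignans and lobsters, and amylase to the dimers and prawns. Two supposedly distinct levels could merge, like the splittings, or my blank could be active, so that subtracting it would understate everything else. Unlike those cases, this one offers no known direction of error to correct for.

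In E. coli, a start codon's strength can change severalfold with the gene, even with everything upstream fixed, and ranks change too. Folding of the mRNA and nearby starts are probably responsible. For my organism I can only suspect it, so I will predict no order and check all four constructs over a wide dilution series, with empty vector as the blank. To get particular levels, I will put NNN at the amylase start, screen about 100 colonies for activity, and sequence, rebuild and retest the useful ones.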